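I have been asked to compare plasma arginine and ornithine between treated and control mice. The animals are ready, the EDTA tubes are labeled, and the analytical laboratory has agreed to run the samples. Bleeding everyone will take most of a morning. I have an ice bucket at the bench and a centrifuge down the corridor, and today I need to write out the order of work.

Centrifuge each tube the moment it is drawn, then quick-freeze the plasma for storage at −80°C. That means I must move the centrifuge to my bench and space out the animals. Filling the ice bucket first would be easier, but two hours there can leave mouse blood with plasma arginine below 20 µM and ornithine above 150 µM, probably through arginase. Neither chilling nor a tidy draw guarantees protection. The evidence is preliminary, so before allowing any wait, I would split some blood and compare held portions with portions spun at once.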